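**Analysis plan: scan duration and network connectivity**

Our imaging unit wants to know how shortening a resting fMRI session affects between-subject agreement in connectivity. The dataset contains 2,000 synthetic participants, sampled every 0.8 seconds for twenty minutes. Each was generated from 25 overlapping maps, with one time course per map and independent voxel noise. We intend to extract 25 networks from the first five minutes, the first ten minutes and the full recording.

These images arise by multiplying each map by its own time course, summing the products and adding noise. Every network therefore has exactly one temporal signal.

In living brains, a broad network usually contains several. A coarse stochastic PROFUMO fit then blends them, which can generate false connections and is why large cohorts benefit from 100–150 modes. Our generator contains no such subcomponents. Additional modes would have no further sources to recover, so we will fit 25 as intended.

At each duration, we will pair the estimated maps one to one with the generating maps by spatial correlation and confirm that all were recovered. We will obtain partial correlations with Tikhonov regularisation of 0.01 and convert them through z = atanh(r). Agreement will be the average correlation between participants' upper triangles.

We will also score each matrix against that participant's generating connectivity, since agreement alone does not establish accuracy. Both measures will be plotted against duration. Our conclusions will concern sampling error under this generator and will need confirmation in real scans.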